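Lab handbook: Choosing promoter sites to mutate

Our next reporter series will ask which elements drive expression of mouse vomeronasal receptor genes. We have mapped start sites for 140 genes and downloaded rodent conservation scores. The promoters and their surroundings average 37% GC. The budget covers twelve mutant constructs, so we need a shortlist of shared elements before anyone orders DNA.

Draw the shortlist from searches against both a local and a genome-wide promoter background. A local model expects AT-rich words, so a real homeodomain site could go unreported and never get a construct.

1. Drop recent duplicates, which mimic shared motifs. Take 200 upstream bases before trying 500, since extra sequence dilutes signals.
2. Run MEME twice, changing only the background: a few kilobases around our start sites, then all mouse promoters. Pool the candidates, because either run can lose motifs.
3. Count each motif in 10,000 dinucleotide-preserving shuffles to control for composition. The fraction reaching the real count is p.
4. Check position by comparing k proximal sites with m in an equally long adjacent upstream window (one-sided binomial, k + m trials, probability 0.5).
5. Look for evolutionary constraint by comparing conservation inside and outside sites (one-sided rank-sum).
6. Correct for the number of motifs, and spend constructs first on those passing all three tests. Plot positions before dropping the rest, because window counts can miss narrow peaks.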